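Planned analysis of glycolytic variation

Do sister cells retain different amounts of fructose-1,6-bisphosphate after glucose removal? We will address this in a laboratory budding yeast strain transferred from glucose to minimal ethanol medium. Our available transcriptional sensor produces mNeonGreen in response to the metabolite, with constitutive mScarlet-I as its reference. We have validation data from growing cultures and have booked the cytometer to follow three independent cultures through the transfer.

**Primary outcome.** We will change the sensor's output to mScarlet-I, repeat its validation with a known stimulus, and report red height/forward-scatter height (FSC-H) for unbudded singlets. Scatter will serve as a partial correction for expression capacity.

**Rationale.** This transfer drives pH sharply down in only part of the population. Published tables suggest similar acid sensitivity for the two proteins, yet in yeast mNeonGreen loses much more fluorescence. The existing ratio could consequently suggest a metabolite-poor subpopulation where none exists. Neither reversing the colors nor scaling by a control removes that problem.

**Acceptance criteria.** Constitutive red cells given the same transfer must show correlation with FSC-H and unimodal red/FSC-H. A constitutive green strain will reveal whether splitting occurs without metabolite sensing.

**Comparison.** The red sensor strain will express pHluorin2 as its only green protein. At four and eight hours, a two-component Gaussian mixture fitted to violet-excited/blue-excited emission will define the acidic (lower) and less acidic groups. Only differences in red/FSC-H will be considered possible metabolite differences, with growth as a competing explanation.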